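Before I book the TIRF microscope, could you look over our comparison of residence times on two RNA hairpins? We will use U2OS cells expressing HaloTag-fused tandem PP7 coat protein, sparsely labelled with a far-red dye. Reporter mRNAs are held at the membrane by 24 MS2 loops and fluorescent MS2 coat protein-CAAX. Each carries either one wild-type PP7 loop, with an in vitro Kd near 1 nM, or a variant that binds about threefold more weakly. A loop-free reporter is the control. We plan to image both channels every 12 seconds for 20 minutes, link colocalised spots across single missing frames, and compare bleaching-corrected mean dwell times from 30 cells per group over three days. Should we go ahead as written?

The comparison depends on both hairpins holding the protein long enough to be timed at 12-second intervals. The intended difference is affinity, but a shorter residence also means that more of the variant's events fall below the detection limit.

Several other concerns look manageable. Bleaching is corrected, and infrequent exposure reduces it. Sparse labelling makes replacement by a second labelled molecule uncommon, so bridging one missing frame should seldom merge separate visits. The loop-free reporter measures chance colocalisation and nonspecific binding. The anchor is shared, although losing mobile RNAs between frames could shorten both sets of tracks.

The timescale is less secure. A Kd is a ratio of rates and does not fix a lifetime. At 1 nM, association rates of one million to one hundred million per molar per second imply residence times from about 1,000 seconds down to 10. Those are illustrative values for buffer. In a cell at 37 °C, ionic conditions, competing proteins and helicases could shorten binding considerably, and nothing stated establishes the actual duration.

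If the true means were 300 and 100 seconds, the schedule would work well. If they were 6 and 2 seconds, most detected events would occupy one frame, giving apparent means of about 14 and 12 seconds. Requiring two frames would retain only a small tail, potentially dominated by stuck molecules. A threefold difference would then look like almost none. Neither bleaching correction nor additional cells would readily recover it, and the loop-free control would not supply the missing time resolution.

Short residence is a risk, not an established fact, but it is plausible enough that three days should not be committed to this interval. The decision is to book one short pilot first, imaging all three reporters at about two frames per second as well as at 12 seconds. The final interval should be roughly a fifth of the faster hairpin's bleaching-corrected dwell time or less, and identical for both. If even the variant stays for a minute or more, the original plan can proceed.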